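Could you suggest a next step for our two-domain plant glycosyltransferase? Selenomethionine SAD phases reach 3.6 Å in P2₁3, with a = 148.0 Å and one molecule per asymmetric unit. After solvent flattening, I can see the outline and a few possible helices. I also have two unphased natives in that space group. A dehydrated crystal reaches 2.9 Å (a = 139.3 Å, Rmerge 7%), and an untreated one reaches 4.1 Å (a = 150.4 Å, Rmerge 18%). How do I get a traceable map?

Most people would first average with the 2.9 Å crystal. However, its 6% shorter edge may mean that the domains have moved, which one operator cannot correct. Start with the 4.1 Å crystal, whose cell differs by only 1.6%. Mask your tentative helices and run cross-crystal averaging in DMMULTI, refining from a near-identity operator. Then cut out each domain's improved density and place the pieces separately in the 2.9 Å data by molecular replacement. This order rests on limited experience, so check that connectivity improves before moving on.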